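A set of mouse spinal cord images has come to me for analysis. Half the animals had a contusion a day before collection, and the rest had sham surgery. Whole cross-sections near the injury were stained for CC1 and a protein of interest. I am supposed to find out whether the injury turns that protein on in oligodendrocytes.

These images arise from an antibody binding whichever cells present its target, and injury can change which cells do. A day after contusion, CC1 can also mark nearby grey matter neurons, while staying dependable in shams and white matter. Pooling whole sections could thus disguise neuronal expression as oligodendrocyte induction. I will split the compartments and insist on nuclear SOX10 with CC1 in grey matter. The evidence is modest, so NeuN co-staining will be my local check. Lacking those stains, I must call the grey matter cells unresolved, perhaps neurons.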